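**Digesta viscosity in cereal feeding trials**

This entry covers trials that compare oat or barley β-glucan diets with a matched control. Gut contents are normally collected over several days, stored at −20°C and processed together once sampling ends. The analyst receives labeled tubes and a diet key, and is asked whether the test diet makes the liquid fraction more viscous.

1. Thaw, mix, centrifuge and split each sample's supernatant. Keep one portion unheated for comparison.
2. Heat the other, sealed, at 80°C for 10 minutes, because thawing alone can leave β-glucan's entire effect hidden. Mix and cool it.
3. Heat controls identically, since their viscosity can roughly double.
4. Record both portions at one temperature and shear rate, as each affects viscosity.
5. Report both readings, plus heated treatment minus heated control. Call this recoverable thickening, because agreement with fresh digesta is untested. Check fresh samples where possible.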